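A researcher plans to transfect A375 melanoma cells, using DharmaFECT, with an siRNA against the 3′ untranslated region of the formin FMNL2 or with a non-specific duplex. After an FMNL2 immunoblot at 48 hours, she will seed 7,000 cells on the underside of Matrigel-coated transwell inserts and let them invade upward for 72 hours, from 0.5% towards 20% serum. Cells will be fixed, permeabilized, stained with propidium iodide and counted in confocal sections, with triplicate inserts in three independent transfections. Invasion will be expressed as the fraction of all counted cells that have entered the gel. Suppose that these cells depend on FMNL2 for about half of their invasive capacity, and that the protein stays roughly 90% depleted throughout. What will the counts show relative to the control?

I'll start with what the cells have to do. They attach beneath the filter, cross its pores and climb into the Matrigel towards the serum. The assay ends about five days after transfection, but FMNL2 stays roughly 90% depleted, so most of its contribution should be missing throughout.

Could the siRNA also silence something else, particularly FMNL3? The two formins are similar in their coding sequences, but 3′ untranslated regions are much more divergent, so direct cross-silencing is unlikely. Seed-mediated repression of other transcripts remains possible, and the non-specific duplex would not reproduce it. To change the prediction, though, it would have to affect invasion on a scale comparable to the twofold effect of losing FMNL2. Such repression is usually modest, and nothing here points to a strong effect. Rescue with an FMNL2 construct lacking the untranslated region would confirm the attribution, but I wouldn't alter my expectation on this account.

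I also wonder about growth, since A375 cells can divide several times in 72 hours. A difference in proliferation would distort raw numbers of invading cells, but dividing by all counted cells largely removes it. Some bias could remain if cells nearer the serum divide faster, although that applies to both groups and is unlikely to erase or create a twofold difference. Because the cells are permeabilized, propidium iodide labels them all, so the denominator includes those that never entered the gel.

I expect the invading fraction after FMNL2 knockdown to be about half that of the control, or roughly 55% if the residual protein contributes proportionally. If, for illustration, 30% of control cells entered the gel, about 15 to 17% of depleted cells would do so, with correspondingly more remaining at the filter.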